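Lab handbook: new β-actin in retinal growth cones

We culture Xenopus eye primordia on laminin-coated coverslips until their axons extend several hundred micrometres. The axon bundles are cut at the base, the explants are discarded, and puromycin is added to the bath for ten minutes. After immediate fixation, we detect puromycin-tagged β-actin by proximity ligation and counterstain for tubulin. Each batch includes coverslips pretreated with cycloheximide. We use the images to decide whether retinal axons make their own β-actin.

Score the bath-labelled coverslips as usual, and read specific signal above the cycloheximide control as axonal synthesis. Bath labelling becomes ambiguous in connected neurons, where labelled cell bodies can contribute signal to distant axons within minutes. Our explants are gone before the pulse, so compartment-restricted labelling and crossover controls are unnecessary.

1. Outline unfragmented axons in the tubulin channel with the puncta hidden, so that signal does not influence selection.
2. Divide the punctum count by the outlined area, because fields contain different amounts of axon.
3. Score the cycloheximide coverslips with identical settings, because they show how much signal arises without translation.
4. Compare the two densities across independent cultures, because axons on one coverslip are not independent replicates.
5. Check that the antibody pair has been validated by target knockdown, because cycloheximide sensitivity does not identify the protein.
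6. Report a reproducible excess as β-actin synthesis in severed axons. Do not assign exact translation sites, because tagged chains move after release from ribosomes.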